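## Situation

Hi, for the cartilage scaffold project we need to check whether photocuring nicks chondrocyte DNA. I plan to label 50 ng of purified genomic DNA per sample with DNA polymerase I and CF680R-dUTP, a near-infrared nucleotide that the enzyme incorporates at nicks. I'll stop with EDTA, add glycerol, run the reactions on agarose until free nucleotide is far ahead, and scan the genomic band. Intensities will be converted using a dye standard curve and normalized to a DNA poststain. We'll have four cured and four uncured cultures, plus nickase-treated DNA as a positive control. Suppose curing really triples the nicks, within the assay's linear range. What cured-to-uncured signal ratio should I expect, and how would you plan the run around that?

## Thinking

A threefold signal follows from threefold nicks only if essentially all the dye in the genomic band was put there by polymerase. Nothing in the design measures that. The nickase control shows that signal can rise, while the dye curve and poststain cannot distinguish incorporated dye from passengers.

Simple trailing of free nucleotide is an unlikely source, since the front will be far ahead and local background can be subtracted. Saturation is excluded by the premise. Nick translation adds many labels per nick, but that factor should cancel with matched reaction times.

Noncovalent binding is harder to dismiss. Near-infrared dyes are generally large aromatic molecules, and some associate with DNA. EDTA stops synthesis, but neither it nor glycerol is designed to strip bound dye. Against this, the nucleotide's negative charge should discourage binding, and weak complexes should separate during electrophoresis. The quantities therefore matter. Fifty nanograms contains about 150 pmol of bases, so an illustrative nick per 100,000 bases, with ten labels each, gives 15 fmol of incorporated dye. A 20 µl reaction with 5 µM labelled nucleotide contains 100 pmol. Retention of just one molecule in seven thousand would equal the real signal, with the free front still looking cleanly separated.

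Such binding is a risk, not an established property of this conjugate, but too little is needed for it to be ignored. Because it would scale with DNA mass, normalization would preserve it. With true uncured signal S and background B, the ratio becomes (3S + B)/(S + B). That gives 2 when background equals signal and 1.2 when it is nine times larger.

The working expectation is a raw ratio below three, possibly close to one, with little confidence in any exact value. Each of the eight samples should have a matched reaction containing everything except polymerase, with its normalized signal subtracted. One uncured pair should be run first, and if the blank approaches the complete reaction, all samples should be purified before loading. The corrected ratio should then approach three, provided the tripling describes the DNA as extracted.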